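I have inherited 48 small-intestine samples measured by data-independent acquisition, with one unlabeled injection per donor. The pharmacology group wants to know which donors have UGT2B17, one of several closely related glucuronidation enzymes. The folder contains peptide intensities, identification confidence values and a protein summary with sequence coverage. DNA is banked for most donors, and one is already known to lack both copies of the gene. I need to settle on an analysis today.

I should judge each donor by how much of the distinguishable UGT2B17 sequence appears and how strongly those same peptides register. In a family this similar, donors without the gene may still show several unique peptides. A two-peptide rule would pass them, and insisting on no peptides might exclude nobody. Carryover and misassignment are possible explanations, but I need not establish the cause to measure the background.

First, I will retain confidently identified peptides matching only UGT2B17 and position them on the mature protein. Imputed values will not count as detections.

Next, I will pool the residues those peptides cover across all donors to define my scorable region. Each donor's coverage is 100 × residues covered by exclusive peptides / scorable residues. The exported percentage probably includes shared sequence, so I cannot reuse it.

Then I will pick non-overlapping exclusive peptides along the region and compare each across donors. Real protein should give substantial intensity throughout, whereas background should be scattered and much weaker. The donor with the deletion will show what background, if any, our workflow produces.

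I will plot coverage against mean intensity and draw cutoffs in the gap between groups. Nearly full coverage with consistently strong signal means present. Patchy coverage with traces means probably absent, even with several identifications. Anything else stays unresolved, including strong but partial signal, which could reflect a divergent allele, truncation or fusion. Without clear positives, enough peptides or a gap, I will just report abundance.

I will repeat this for UGT2B7, which should be abundant throughout. If it drops alongside the target, I will suspect loading or run quality.

Finally, I will have representative DNA sequenced. Intensities should behave like spectral counts, but the approach has little validation, and protein data cannot distinguish deletion from very low expression.

Any follow-up mixing donors in a tandem mass tag batch will need intensity comparisons against same-batch negatives and independent confirmation, since absent proteins can appear almost fully covered there.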